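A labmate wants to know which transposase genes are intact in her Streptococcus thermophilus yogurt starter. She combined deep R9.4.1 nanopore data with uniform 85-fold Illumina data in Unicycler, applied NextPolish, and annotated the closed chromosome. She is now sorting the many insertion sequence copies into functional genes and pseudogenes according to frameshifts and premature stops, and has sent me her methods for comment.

Some of those broken genes could be assembly errors, since short reads struggle to correct near-identical copies. Before classifying them, she should polish the Unicycler assembly once with medaka, using her basecaller's model, follow with up to four NextPolish rounds, and annotate again. Medaka can push the error count into the thousands, but mostly through homopolymer indels that NextPolish removes. Typically a handful of errors remain, where her route can leave dozens. Gains may differ by species, so she should confirm any changed gene call in both read sets.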